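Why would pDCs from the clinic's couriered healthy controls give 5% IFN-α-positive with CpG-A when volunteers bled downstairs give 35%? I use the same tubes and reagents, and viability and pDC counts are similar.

My best bet is the time and temperature between bleeding and processing. pDCs lose their capacity to make IFN-α within hours in stored blood, and an overnight delay can remove much of it while counts and viability still look fine.

- Delay is the likeliest cause. Record draw and processing times, and aim to isolate PBMCs within about 4 hours, using the same window for everyone.
- Chilling or overheating in transit can add to it. Ship in an insulated box at 18 to 24 °C with a temperature logger and no ice packs.
- Older blood carries more activated granulocytes into the PBMC layer, which can suppress responses. Check CD15 or CD66b, and deplete them if they're abundant.
- The donors may differ, since age, sex and medication affect pDC responses, though I wouldn't expect that alone to give a sevenfold gap.

To separate these, bleed three downstairs volunteers and split each sample. Process one part immediately, hold one at room temperature for the usual transit time, and send one with the courier. If both delayed parts drop, it's time. If only the couriered part drops, it's transport conditions. If neither drops, look at the clinic's collection practice and donors.

If delivery can't be faster, have the clinic start the stimulation on site, or delay your local samples equally. Any couriered patient samples will share this problem, so compare them only with controls handled the same way.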